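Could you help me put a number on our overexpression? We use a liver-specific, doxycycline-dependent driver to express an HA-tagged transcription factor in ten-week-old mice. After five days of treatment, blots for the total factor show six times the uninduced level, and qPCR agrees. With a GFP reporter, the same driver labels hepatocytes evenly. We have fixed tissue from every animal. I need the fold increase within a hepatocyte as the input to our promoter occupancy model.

Start with the fixed tissue, and find out how many hepatocytes contain the induced factor. GFP tells you where the driver works, but your construct may be transcribed, translated or degraded differently from cell to cell. Blots and qPCR both average over cells, so they could agree perfectly even if a minority made all the extra protein.

1. Stain induced and uninduced sections for the factor or its HA tag. Using the blotted animals matches age, dose and timing.
2. Find cells with DAPI so that negative ones are counted. Keep the brightest below saturation and record each cell's intensity minus background.
3. Plot the distribution. If it shifts as a whole, sixfold is a reasonable per-cell estimate. Otherwise, set a cutoff from the uninduced sections and measure the responding fraction, f, in each mouse.
4. Calculate the responders' mean ratio as R = [B − (1 − f)r]/f, where B is 6 and r is the other cells' level relative to baseline. If those cells are unchanged, R = 1 + 5/f. Should one in five respond, responders would average 26-fold while the median hepatocyte stayed at baseline.
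5. Bootstrap over mice and repeat with different cutoffs. Check R against the image intensities, allowing for differences between nuclear and total protein.
6. Run the occupancy model at R and at r, then average the outputs with weights f and 1 − f. Occupancy saturates, so the mean input can give the wrong answer.

The calculation assumes similar cell sizes and baselines, which deserves checking in liver. Weak induction below your cutoff makes R too high, whereas unresponsive tissue in the lysate makes it too low.

Evidence on how often an even driver gives patchy protein is thin, so let your sections decide. If neither antibody stains, report sixfold as a tissue average and model a range of f.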